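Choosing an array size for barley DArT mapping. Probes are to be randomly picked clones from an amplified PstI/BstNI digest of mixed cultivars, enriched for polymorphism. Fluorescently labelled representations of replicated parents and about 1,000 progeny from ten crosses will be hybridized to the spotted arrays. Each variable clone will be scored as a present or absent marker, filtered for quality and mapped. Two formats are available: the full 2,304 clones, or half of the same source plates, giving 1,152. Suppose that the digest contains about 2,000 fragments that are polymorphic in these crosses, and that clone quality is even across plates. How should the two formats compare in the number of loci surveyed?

Random picking samples fragments with replacement, so a growing array increasingly repeats fragments it already carries. Repeats would be negligible if the pool greatly exceeded the number picked, but here the two are similar. With equal fragment abundance, n polymorphic clones cover about 2,000 × (1 − e^(−n/2,000)) distinct fragments. If every clone is polymorphic, the formats cover roughly 1,370 and 880. If only half are, they cover roughly 880 and 500.

The full array should therefore give twice as many scored markers but only about 1.6 to 1.8 times as many loci, and uneven amplification would shrink that advantage further. Choose it for coverage, but sequence cosegregating clones before counting them as separate loci.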